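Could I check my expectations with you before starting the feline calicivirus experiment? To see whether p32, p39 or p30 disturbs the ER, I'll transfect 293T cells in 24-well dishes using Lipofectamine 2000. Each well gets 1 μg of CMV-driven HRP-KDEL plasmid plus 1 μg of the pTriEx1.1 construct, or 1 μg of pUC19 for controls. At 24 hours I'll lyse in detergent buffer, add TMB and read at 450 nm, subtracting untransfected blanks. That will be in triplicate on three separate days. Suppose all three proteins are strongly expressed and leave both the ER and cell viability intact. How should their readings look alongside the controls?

Your reading will reflect the total active HRP left in the cells, which depends on how much they make as well as how well the ER folds and retains it. Equal readings therefore require equal reporter production.

The difficulty is that pUC19 matches DNA mass but has no mammalian expression cassette, whereas pTriEx1.1 carries a strong promoter and will be making abundant protein. A microgram of each expression plasmid is roughly 10^11 copies, spread over a few hundred thousand cells. Even if only 0.1 to 1% reaches nuclei, that is hundreds to thousands of copies per cell. Your 2 μg total is also about two and a half times the usual amount for this well size, so expression is likely to be near its ceiling. In controls, HRP has the available transcription and translation capacity largely to itself, while in test wells it must share. Roughly equal sharing could halve the signal. The exact loss is uncertain, but it could easily match the effect you hope to see from ER damage.

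TMB saturation could conceal that difference. Even 10^5 active HRP molecules per cell gives roughly a nanogram or two per well, and a fraction of a nanogram can develop strong colour within minutes. Undiluted lysates could all plateau and look alike, so dilute into the linear range before stopping with acid and reading at 450 nm.

Within that range, expect all three to read below the pUC19 controls, plausibly by around twofold, despite an intact ER and healthy cells. Use a similarly expressed, innocuous protein in pTriEx1.1 as your comparator, reduce the DNA load, and include a cytosolic reporter to track general expression. To test retention, measure HRP in both medium and lysate and compare the fraction secreted. To test for altered ER structure, use microscopy.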